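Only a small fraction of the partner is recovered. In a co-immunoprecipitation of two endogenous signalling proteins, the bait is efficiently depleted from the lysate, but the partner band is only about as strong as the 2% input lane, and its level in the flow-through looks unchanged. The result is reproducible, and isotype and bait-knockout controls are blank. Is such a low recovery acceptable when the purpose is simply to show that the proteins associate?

Yes. Recovering about 2% of a partner is normal for endogenous signalling proteins, and a reproducible band with blank isotype and bait-knockout controls is good evidence of association. The knockout is especially persuasive because it shows that the antibody isn't capturing the partner directly.

The unchanged flow-through is exactly what you'd expect, since a blot cannot distinguish 98% from 100%. Often only a small pool is bound at any moment, the partner is more abundant than the bait, or complexes dissociate during washing. As the bait is already depleted, more antibody won't help.

For the figure:

1. Show input, immunoprecipitate and both controls on the same membrane at one unsaturated exposure, probed for both proteins.
2. State the fractions of input and eluate loaded, and the number of independent experiments.
3. Say that the proteins "co-immunoprecipitate" or "associate". The experiment doesn't establish direct binding or measure the fraction bound in living cells.

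You can write it up as it stands. If you later need a stronger band, use more concentrated lysate and shorter washes, or stimulate the pathway if the association is regulated.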